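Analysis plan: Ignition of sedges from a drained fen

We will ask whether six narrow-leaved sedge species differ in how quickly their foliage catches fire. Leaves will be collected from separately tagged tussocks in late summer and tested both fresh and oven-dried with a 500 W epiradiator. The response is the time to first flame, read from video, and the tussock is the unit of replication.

The usual first attempt would be to put leaves straight on the disc and run an analysis of variance. Contact can light fine foliage instantly, however, so that analysis could end up comparing little more than handling times.

We will therefore analyse only runs made under reduced heating. Portions of 0.2 g, cut to 2 cm, will rest on 2-mm mesh 1 cm over the disc, at 370–400 °C as measured without a sample. Grasses take about 1–4 s under such conditions, but support for these settings is slim and sedges need their own check. A pilot must show that the quickest sample clearly outlasts placement and that the slowest still flames. We will adjust the height until both hold, fix it, and set replication from the pilot variance.

Before fitting models, we will plot the delays to check for crowding at the timing limit. Species will be compared separately for fresh and dry leaves, with fresh minus dry delay estimating the moisture effect. An overall difference will not be interpreted as a strict ranking.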